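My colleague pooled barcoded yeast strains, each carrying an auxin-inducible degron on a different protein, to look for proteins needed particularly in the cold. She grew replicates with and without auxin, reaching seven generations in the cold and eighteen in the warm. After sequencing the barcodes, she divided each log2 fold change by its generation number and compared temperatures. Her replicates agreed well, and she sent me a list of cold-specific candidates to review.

Depletion can plateau as generations accumulate, so her division may create cold-specific hits that every replicate repeats. She should plot warm against cold fold changes. If they curve, she should calculate strain doublings, n = m + log2((x + 0.5)/b), from culture generations m, auxin-treated counts per million x and mean untreated abundance b. Cyclic LOESS across all treated samples gives n*. Counts rebuilt as b × 2^(n* − m), returned to their original depth and rounded, then enter the interaction test. If the corrected slope approaches one, she should model auxin as present or absent to avoid correcting twice.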